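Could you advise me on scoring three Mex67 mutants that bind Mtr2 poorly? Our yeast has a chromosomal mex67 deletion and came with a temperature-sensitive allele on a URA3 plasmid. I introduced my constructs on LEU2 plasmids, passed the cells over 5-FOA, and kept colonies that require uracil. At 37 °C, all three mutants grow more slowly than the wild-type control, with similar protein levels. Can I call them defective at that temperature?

Growth in these assays reflects every version of the protein the cell contains. When a temperature-sensitive version persists, it can outcompete weak binders or mask defects through mixed assemblies. Those effects vary between reports, so check what your host still carries. Your uracil-requiring colonies have lost the plasmid with the conditional allele, leaving each construct as the only source of Mex67. The ordinary reading therefore holds. Measure doubling times in several independent isolates, compare them with the wild-type control, and report the mutants as defective for growth at 37 °C.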